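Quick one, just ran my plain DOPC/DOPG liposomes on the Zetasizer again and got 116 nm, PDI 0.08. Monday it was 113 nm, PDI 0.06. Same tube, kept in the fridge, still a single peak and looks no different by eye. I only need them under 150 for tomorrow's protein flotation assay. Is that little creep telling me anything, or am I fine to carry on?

You're fine to carry on. A 3 nm difference is within normal run-to-run variation on a Zetasizer, and PDIs of 0.06 and 0.08 both describe a narrow population. Small differences in temperature, dilution or the fit can move the numbers that much, so these two readings aren't evidence of growth. DLS is also very sensitive to large particles, so meaningful aggregation would usually show up as a clear rise in both size and PDI.

That is what I'd expect from DOPC/DOPG after a few days in the fridge. The negative charge keeps the vesicles apart, and both lipids stay fluid at 4 °C. At 116 nm you have plenty of room below your limit, and there's no reason to re-extrude.

Keep the tube capped, cold and dark tonight, and don't freeze it. Tomorrow, let it reach assay temperature and mix gently. I'd only measure again if it turned cloudy, and only make a fresh batch if repeat readings approached 150 nm, the PDI rose above about 0.2, or a second peak persisted.

For the flotation itself, include a protein-only gradient if you haven't already planned one, so you can show that anything in the top fraction was carried there by the liposomes.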